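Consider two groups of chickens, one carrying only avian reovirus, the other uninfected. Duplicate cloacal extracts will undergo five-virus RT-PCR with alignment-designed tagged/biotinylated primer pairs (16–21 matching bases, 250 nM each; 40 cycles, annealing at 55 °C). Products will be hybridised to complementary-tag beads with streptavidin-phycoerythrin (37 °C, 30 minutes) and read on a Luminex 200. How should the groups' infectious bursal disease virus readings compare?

An infectious bursal disease virus (IBDV) bead fluoresces when its tag becomes linked to biotin. Neither group supplies IBDV template, so a difference would require reovirus to create or alter that signal.

Cross-priming is one route. A given 16-base sequence occurs by chance about once in four billion positions, against roughly 47,000 across both reovirus strands, giving odds near one in 100,000. Partial matches are commoner at 55 °C, but exponential amplification needs two nearby, facing sites. Both viruses having double-stranded RNA does not imply shared primer sites.

Cross-hybridisation is another route. Reovirus product is capped by its primers at about 250 nM, while unused IBDV tag is present at a similar concentration and matches its bead perfectly. A dissimilar tag should compete poorly, even at 37 °C.

Primer dimers could add background over 40 cycles, but both groups contain the same 2.5 µM of primers. Reovirus amplification might suppress dimers slightly, which would only shift the baseline a little.

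Both groups should therefore give similar, background-level IBDV readings and score negative. Only the reovirus bead should rise substantially in the infected group.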